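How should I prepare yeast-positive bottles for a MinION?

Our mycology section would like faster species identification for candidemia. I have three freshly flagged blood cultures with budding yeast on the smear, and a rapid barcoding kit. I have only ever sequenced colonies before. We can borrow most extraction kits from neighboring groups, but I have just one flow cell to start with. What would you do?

Choosing whichever kit promises the fewest human reads could leave you with hardly any reads at all. Host depletion can yield contaminated DNA that wipes out pores, even when A260/280 looks fine. The reward is small, too: positive bottles generally contain mostly microbial DNA, so the ceiling is about 1.6 times more useful sequence.

Borrow the QIAamp BiOstic Bacteremia kit and give it 1–1.5 mL of unprocessed broth. Keep its inhibitor removal and its bead beating, which helps break yeast walls. Should A260/230 read under 2.2, or A260/280 under 1.8, do a 1.8× AMPure XP cleanup and recheck. Don't load anything that stays dirty. Take 200 ng by fluorometry into each barcode, then map away the human reads afterward.

Yeasts can flag at lower cell densities than bacteria, so I am less sure of your host fraction, h. Measure it on this run, include a blank and confirm the species by culture. Your best possible gain from depletion is 1/(1−h), and it only deserves testing if human DNA leaves you short of yeast coverage.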